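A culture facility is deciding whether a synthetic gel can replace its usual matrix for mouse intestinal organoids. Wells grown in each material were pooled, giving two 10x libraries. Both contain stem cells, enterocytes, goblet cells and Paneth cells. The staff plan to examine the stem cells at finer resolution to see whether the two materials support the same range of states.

Start with how the numbers arise. All cells from one gel pass through reverse transcription, amplification and sequencing together. Any gene overcounted in that preparation is therefore overcounted in goblet cells and enterocytes as well as stem cells.

Now merge the libraries. That gene varies strongly between cells, so it can be selected as a variable feature, load on a principal component and divide otherwise similar stem cells by gel. Filtering familiar gene families will not stop it if it has an unremarkable name. Cmss1 and Cdk8 are such genes, and should be excluded with Gm42418 and Malat1, although they do not affect every dataset and the mechanism is unproven.

The shared origin supplies the test. For each of the four cell types, divide mean normalized expression in one library by that in the other. Collect genes with all ratios above 2, or all below one half. Retain any coordinated pathway, because a gel could affect every cell. Omit the scattered remainder from PCA, then compare clusterings with and without them. Confirm surviving differences in independently prepared libraries.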